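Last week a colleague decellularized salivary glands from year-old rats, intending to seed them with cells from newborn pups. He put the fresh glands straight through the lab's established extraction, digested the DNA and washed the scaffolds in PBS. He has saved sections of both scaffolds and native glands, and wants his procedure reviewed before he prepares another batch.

His procedure is appropriate, and he can repeat it unchanged. An extra step is called for when the scaffold itself comes from embryos or newborns, whose immature matrix can collapse as the cells are removed. There, a 5-minute crosslink in 5 mM EDC beforehand helps hold the architecture. His glands came from year-old rats, so their matrix is mature, and the pups supply only the cells for seeding. He should stain the saved sections as usual for residual cells and continuous basement membranes, then seed the scaffolds if they pass.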